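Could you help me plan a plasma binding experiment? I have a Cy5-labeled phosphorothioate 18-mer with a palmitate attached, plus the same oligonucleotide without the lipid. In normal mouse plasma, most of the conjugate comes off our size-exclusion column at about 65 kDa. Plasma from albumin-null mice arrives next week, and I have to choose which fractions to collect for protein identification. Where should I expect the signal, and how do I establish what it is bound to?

Collect the whole run, but sample 60–80 kDa most finely, because your peak may well stay there. Collecting only lipoprotein fractions would assume that palmitate does all the binding. The oligonucleotide also grips proteins, notably histidine-rich glycoprotein (HRG), which elutes close to albumin. For the same reason, your current peak does not yet identify albumin.

Start by titrating albumin, HRG, transferrin, HDL and LDL against 2 nM of each probe by fluorescence polarization. Use mouse components if you can. Similar affinity for both probes points to binding through the oligonucleotide.

Next comes the step that matters most. For each carrier, divide the molar concentration of binding sites by Kd. Call that w, and estimate the carrier's share as w/(1 + Σw). For illustration, a protein at 1 µM with a 5 nM Kd scores 200, while a particle with the same Kd at 0.1 µM scores only 20.

Now delete albumin and enter concentrations measured in the null plasma, where many other proteins may be about twice as abundant. Add up the shares that elute together. I would expect the albumin-sized window to dominate, with little on lipoproteins.

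Test that in whole plasma, running free probe and the unconjugated oligonucleotide as controls. Titrate both plasmas too, since overall affinity may barely change. This also helps reveal binding that the column misses when complexes dissociate quickly.

Then deplete the leading candidate and add it back. The signal should fall or move, and then return. Please do this even for HRG, which is unconfirmed, as the knockout evidence covers only one conjugate. Repeat at your dosing concentration, where a scarce protein could fill up.

If you later find normal potency in these mice, don't conclude that albumin is normally irrelevant. Another carrier may be substituting, so test transport through caveolin-1 and, more tentatively, FcRn as well.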